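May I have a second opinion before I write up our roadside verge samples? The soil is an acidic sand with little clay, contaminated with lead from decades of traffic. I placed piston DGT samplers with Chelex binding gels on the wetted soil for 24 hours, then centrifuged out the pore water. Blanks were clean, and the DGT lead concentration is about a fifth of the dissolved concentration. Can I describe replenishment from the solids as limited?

Yes, you can. The ratio becomes misleading when a binding layer such as TK100 releases protons, which can apparently mobilize sorbed lead, particularly in weakly buffered soil. Your gels contain Chelex, the appropriate resin for native lead resupply, so that concern does not apply.

Calculate R = cDGT/csolution as usual. Your value of about 0.2 means that the solids only partly replaced the lead withdrawn at the sampler face. Report limited resupply, and state the resin, deployment time, soil moisture and spread among replicates.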